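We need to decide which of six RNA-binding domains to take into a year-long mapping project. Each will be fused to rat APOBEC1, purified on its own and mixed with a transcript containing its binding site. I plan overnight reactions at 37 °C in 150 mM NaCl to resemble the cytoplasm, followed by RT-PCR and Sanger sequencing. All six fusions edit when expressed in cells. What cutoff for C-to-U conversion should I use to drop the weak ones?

Hold off on a cutoff, because that buffer could eliminate working candidates. Purified rat APOBEC1 fusions can lose every Sanger-visible edit at only 75 mM NaCl, or at 25 °C, when cofactors are absent. Editing in cells doesn't rule this out. The effect is known for one nanobody fusion, and labs' results vary, so it is a risk to test with your domains.

Make the main comparison overnight at 37 °C in about 20 mM NaCl, using 1.2 µM fusion, 0.1 µM RNA and 2 U/µL RNase inhibitor. Equalise salt across preparations. Each stock adds its NaCl concentration multiplied by its share of the reaction volume, so a dilute preparation brings in more and could rank unfairly low.

Alongside, test each fusion at 75 and 150 mM at 37 °C and at 20 mM at 25 °C. Duplicate everything and include no-enzyme controls.

Rank the candidates under a shared working condition that your mapping project can use. Drop a silent fusion only after it fails warm and in low salt, and you have checked its protein, RNA and primers.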